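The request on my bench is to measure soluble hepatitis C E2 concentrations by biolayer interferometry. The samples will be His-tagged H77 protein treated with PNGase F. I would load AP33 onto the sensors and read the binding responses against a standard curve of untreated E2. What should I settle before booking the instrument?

I need to know whether AP33 recognizes the digested form. On reducing Westerns it misses this E2 after PNGase F, despite being glycan-independent. The same loss is unproven on sensors, but I can't assume that a flat trace means an empty tube.

I'll first compare equal inputs of untreated, mock-digested and digested E2 on AP33 and anti-His sensors. If only AP33 loses the digest, I'll try tag capture. Since removing sugar also changes the mass that binds, I'll calibrate with digested standards, checked by Coomassie beside an enzyme-only lane.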